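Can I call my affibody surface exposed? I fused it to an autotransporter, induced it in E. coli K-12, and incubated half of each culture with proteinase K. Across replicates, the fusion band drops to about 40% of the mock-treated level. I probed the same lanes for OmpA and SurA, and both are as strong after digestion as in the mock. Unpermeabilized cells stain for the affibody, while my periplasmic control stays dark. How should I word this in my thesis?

Yes, you can write that roughly 60% of the fusion is accessible at the surface.

Band loss becomes misleading when a fusion makes the outer membrane leaky, because protease then digests internal protein even while OmpA survives. The sign of that is loss of a soluble periplasmic protein. Your SurA is fully retained in the very cells expressing the affibody, so the ordinary calculation, 1 − 0.40, applies without correction. Your staining independently supports the location. Show all three bands, and describe the percentage as semi-quantitative.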